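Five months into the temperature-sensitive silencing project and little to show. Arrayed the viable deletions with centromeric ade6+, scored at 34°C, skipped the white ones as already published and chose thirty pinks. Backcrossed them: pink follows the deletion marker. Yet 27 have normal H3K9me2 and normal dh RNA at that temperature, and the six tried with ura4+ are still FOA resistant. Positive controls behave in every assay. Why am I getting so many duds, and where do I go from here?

Choosing by pinkness is the likely problem. White colonies are usually real silencing mutants, but most pinks are not, probably because deletions that alter purine metabolism, vacuolar pigment accumulation or growth also change colour. Those would follow the marker just as faithfully, and your RNA, ChIP and FOA results all fit. Growth without adenine is a better way to find partial defects.

Repin the array in quadruplicate on PMG without adenine at 25°C and 34°C, with supplemented plates to flag sick strains. Include the parent, clr4Δ and a mild control such as sir2Δ. Allow about five days, longer at 25°C, until the mild control separates from the parent. Score growth as strong, intermediate, slight or parental, and keep the top two classes whatever their colour. Very weak mutants can be missed, so check that cutoff against known silencing genes. You want strains that score higher when warm.

Verify the deletions by PCR, and require raised RNA or ura4+ derepression before any more backcrosses or ChIP. For ura4+, also score growth without uracil, as partly derepressed strains can still grow on FOA.

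Meanwhile, pursue the other three if they showed molecular defects, and go back to the whites. Check them against the literature by name, because white doesn't mean published, and a known gene may have an unknown temperature dependence.

To test the pigment explanation, put about six deletions into an ade6-M210 background without the reporter and compare them with that parent on low adenine at 34°C. If they are still paler, it's pigment. If not, measure ade6+ RNA in the reporter strains, since a weak, local effect could escape the dh assay.

If the rescreen yields nothing new, switch to conditional alleles or mutagenesis with ura4+ selection, which can reach the essential genes your deletion set lacks.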